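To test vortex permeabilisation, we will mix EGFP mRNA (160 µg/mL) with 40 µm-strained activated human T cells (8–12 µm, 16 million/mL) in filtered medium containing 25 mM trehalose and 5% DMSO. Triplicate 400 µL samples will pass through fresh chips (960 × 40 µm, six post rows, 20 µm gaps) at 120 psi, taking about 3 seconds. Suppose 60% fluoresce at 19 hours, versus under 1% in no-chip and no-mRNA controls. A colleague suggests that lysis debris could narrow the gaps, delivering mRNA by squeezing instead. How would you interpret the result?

The obvious reading is that flow past the posts transiently permeabilised the cells, admitting mRNA that was then translated. The controls exclude spontaneous uptake and autofluorescence.

Squeezing could undo that reading if debris narrowed the 20 µm gaps to less than a cell diameter, roughly 5 µm, and most cells passed through those constrictions. However, flow through a slit falls roughly with the cube of its width, so a narrowed gap would carry very few cells while its neighbours stayed open. Narrowing whole rows would greatly slow the run at fixed pressure. Passing 400 µL in 3 seconds implies roughly 3.5 m/s across the full channel, and faster between the posts, which fits an open chip at speeds that can generate vortices. Fresh chips, strained cells and filtered medium further limit fouling.

Some debris may catch on posts, but it cannot plausibly account for expression in most of the cells. The result stands as about 60% transfection of the analysed cells through hydrodynamic permeabilisation, consistent with the intended vortex mechanism.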